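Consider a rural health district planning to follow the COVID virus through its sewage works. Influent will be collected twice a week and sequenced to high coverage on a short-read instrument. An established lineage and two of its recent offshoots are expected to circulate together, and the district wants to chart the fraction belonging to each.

Fitting one root barcode per lineage divides abundance wrongly among such relatives despite high coverage. The favored explanation is that circulating genomes depart from their roots and share neighbors' mutations, a view to abandon if mixtures of pure root genomes proved equally troublesome.

WEPP reduces short-read error about fivefold. It selects haplotypes from a mutation-annotated tree, fits their proportions, merges rare ones and refits. Lineages missing from the tree go undetected. The district should therefore run WEPP on a complete, regularly updated tree and chart the haplotype totals for each lineage.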